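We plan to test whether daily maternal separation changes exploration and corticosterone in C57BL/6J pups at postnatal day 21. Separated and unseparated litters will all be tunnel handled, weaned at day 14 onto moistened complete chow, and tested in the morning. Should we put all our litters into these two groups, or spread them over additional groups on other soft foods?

**Best answer:** Early weaning interrupts feeding, and an underfed animal can look like one stressed by its treatment. That is a real issue with low-protein, vitamin-free recovery gels. Fed alone, they lower weight and raise corticosterone, possibly through malnutrition, so a gel result cannot predict a chow result.

That confusion needs an inadequate diet, however. Your chow is complete, it keeps early-weaned pups near normal weight, and both groups get it.

Use the two groups and put your litters into replication. Expect little or no resting corticosterone rise, and make exploration your primary outcome. Normal hormone values won't mean that the separation failed.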